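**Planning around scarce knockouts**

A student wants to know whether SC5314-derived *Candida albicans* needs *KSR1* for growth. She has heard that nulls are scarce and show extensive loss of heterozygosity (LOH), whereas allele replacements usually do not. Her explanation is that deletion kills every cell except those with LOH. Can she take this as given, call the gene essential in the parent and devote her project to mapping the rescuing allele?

Calling the gene essential would turn a possible explanation into a finding. Selection for LOH may occur, but construction could also produce it, through break repair or the recombination that makes a deletion homozygous. There may be no rescuing allele. The replacements do not decide the matter, since method, parent and screening could explain the contrast. Nor do the surviving nulls prove the gene dispensable.

She should genotype parental heterozygous sites beside *KSR1* and along both arms in the parent, each null and unscreened controls edited identically. Strains chosen for use should then be sequenced with their immediate parent. LOH appears as runs where alternate reads / total reads shifts from about 0.5 to 0 or 1. Copy number, calculated per 500 bases as 2 × mean window depth / median nuclear depth, exposes chromosome loss.

An otherwise sound null that retains heterozygosity would be the strain to study. LOH in controls makes another method or wider screening worth trying first. LOH confined to nulls leaves essentiality open, and the first thing to try is a conditional shut-off in a verified heterozygous background. She should begin with the genotyping and postpone the mapping project.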